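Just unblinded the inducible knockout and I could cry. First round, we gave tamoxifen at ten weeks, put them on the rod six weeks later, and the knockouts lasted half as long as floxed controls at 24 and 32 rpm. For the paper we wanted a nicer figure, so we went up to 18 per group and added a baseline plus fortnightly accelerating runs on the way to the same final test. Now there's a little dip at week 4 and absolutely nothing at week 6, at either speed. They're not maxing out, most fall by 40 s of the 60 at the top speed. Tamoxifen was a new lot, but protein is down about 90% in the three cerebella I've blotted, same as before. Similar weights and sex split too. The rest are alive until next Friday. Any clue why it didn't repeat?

I suspect the extra runs trained the deficit away. Your first cohort met the rod after losing the protein, whereas this one learned with it intact and kept practicing as it declined. Knockouts can gain more than controls from equal practice, so a few accelerating sessions may hide a deficit even at 32 rpm with no ceiling. The week 4 dip might reflect impairment followed by compensation. Your blots make the tamoxifen lot an unlikely culprit. The other real possibility is that the smaller first cohort overestimated the effect.

Before Friday, give the remaining mice something they haven't practiced. If your rod reverses, try two trials at 10 rpm, reversing every 15 s for up to five minutes. I'd also use 12 and 6 mm beams, with just enough wide-beam training to get them crossing, and film every trial. Add an irregular ladder if you have one. Choose hindpaw slips as the endpoint beforehand and have someone blinded score them. Then repeat the fixed speeds to check for progression. A deficit only on the new tasks would support masking by practice, though a null wouldn't exclude it. Ask now about keeping them longer, and collect both fixed and frozen cerebella.

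The deciding experiment is to repeat the original protocol exactly, with no rod exposure until week 6. If you can, randomize both genotypes to naive and pretrained arms and test the genotype by training interaction, powering for a smaller effect than you first saw. If naive knockouts are normal too, I'd doubt the original result. If only they fail, you have a more interesting paper. Either way, report each cohort with its rod history. For a time course, use separate mice at each point.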